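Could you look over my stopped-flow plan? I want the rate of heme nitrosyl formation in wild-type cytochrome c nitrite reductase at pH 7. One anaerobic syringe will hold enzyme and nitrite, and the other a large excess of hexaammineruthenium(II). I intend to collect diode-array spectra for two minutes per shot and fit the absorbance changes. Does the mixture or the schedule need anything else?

The usual approach is simply to reduce and measure, and its weakness is that it can leave much of the enzyme without a nitrosyl. That happens in at least one active-site variant given little reductant, where a five-coordinate product builds up slowly. There, following 30 minutes of reduction with 30 equivalents of the NO donor DEANO and another hour raises the EPR signal two- to threefold.

You have the wild type, however. With weak reductant it forms a six-coordinate nitrosyl within a minute, unaided, so your window covers the reaction. A donor would also introduce a second source of NO and confuse the rate you want, which is that of formation from nitrite.

Flush the instrument with anaerobic buffer, sample the early times densely, and follow the rise near 423 nm. Record a blank without enzyme, average several shots, and inspect the residuals of your fit. Keep the weak reductant, since reduced methyl viologen can take the reaction on to ammonium. Run the two-minute shots as planned, with no donor.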